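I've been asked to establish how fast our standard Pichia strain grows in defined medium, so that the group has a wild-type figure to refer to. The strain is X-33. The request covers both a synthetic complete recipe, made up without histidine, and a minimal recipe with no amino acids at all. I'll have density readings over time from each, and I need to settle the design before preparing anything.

The routine would be to grow the prototroph in the media as given and fit the curves, but that confuses being able to grow with growing at full pace. X-33 is slowed by leaving histidine out of synthetic complete medium, particularly over the first day. I could end up handing everyone a reference that is too low.

For the minimal recipe, the effect hasn't been established, so I'll have to find out directly. I don't need to settle the mechanism first. The C557G change in His4 might weaken the enzyme, and the seventy-odd other mutations from GS115 might contribute. Those mutations do affect my choice of strain, though. A wild-type figure for this lineage has to come from Y-11430, which predates the mutagenesis.

I'll begin by making each recipe with and without histidine. Two strains in four media gives eight conditions, and I'll replicate each, matching the precultures and starting densities.

Then I'll sample closely enough to see the lag end. I can't assume that the whole gap lies in the exponential rate, because some may be a late start. For every culture I'll note the lag, then take the rate from the slope of the straight part of ln(OD) versus time.

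I'll interpret each recipe separately. Should only our X-33 pick up with histidine, it has its own limitation. Should both strains pick up equally, I'll suspect ordinary nutritional help. Should neither change, I'll record that histidine isn't detectably limiting in that recipe.

With no established dose to copy, I'll also raise the concentration and see whether growth improves again. Even then I won't call the result a maximum.

The group will get Y-11430 as its wild-type reference in each medium. I'll report X-33 separately, with histidine wherever my comparison hasn't shown it to be unnecessary, and write the strain and supplement next to every value.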